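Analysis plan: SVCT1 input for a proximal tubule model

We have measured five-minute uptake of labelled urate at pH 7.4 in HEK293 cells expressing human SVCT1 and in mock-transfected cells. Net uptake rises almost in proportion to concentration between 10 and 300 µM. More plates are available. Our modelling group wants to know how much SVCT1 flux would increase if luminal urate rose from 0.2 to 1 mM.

The prediction requires Km, which nearly linear data cannot supply. Because millimolar urate dissolves poorly at neutral pH, we will extend the curve at pH 10, expecting essentially full activity. Discounting for dianion formation and cell stress would wrongly exclude this option, since five-minute SVCT1 urate uptake is about the same at both pH values.

1. Evidence for this tolerance is limited, so we will first compare 10 µM urate uptake at pH 7.4 and pH 10 (20 mM CAPS), with matched sodium and linear uptake.
2. Clearance will be counts per milligram of protein per minute, divided by counts per microlitre of medium, minus mock clearance at that pH.
3. If clearances agree and cells remain intact, we will test up to 1.5 mM at pH 10 and fit clearance × S = Vmax × S/(Km + S). Otherwise, we will model only the neutral, soluble range.
4. The predicted fold increase is 5 × (Km + 0.2)/(Km + 1), with Km in mM.

We will label this prediction as based on pH 10 constants, because equal tracer uptake establishes only similar Vmax/Km. A Km near 1.5 mM will also carry wide uncertainty.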